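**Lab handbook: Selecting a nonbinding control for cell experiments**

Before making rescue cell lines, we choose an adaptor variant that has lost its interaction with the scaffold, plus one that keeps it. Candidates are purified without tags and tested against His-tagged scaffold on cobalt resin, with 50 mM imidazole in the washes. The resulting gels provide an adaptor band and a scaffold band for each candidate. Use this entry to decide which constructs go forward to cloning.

These bands arise from two events: the complex forms, and it then stays on the resin through washing. Adaptor binding can improve scaffold retention, so an adaptor-to-scaffold ratio may make a damaged variant look fit to serve as the binding-competent construct.

1. Fix scaffold input, resin volume, washes and fraction loaded, because the comparison rests on equal starting conditions.
2. Include scaffold alone to reveal changes in retention, and each adaptor alone at every dose to measure sticking.
3. Read pmol from same-gel standards of each protein, since proteins stain differently.
4. Score candidates at matched doses as (variant with scaffold − variant alone) / (wild type with scaffold − wild type alone). This keeps recovered scaffold out of the denominator.
5. Chart scaffold recovery across independent repeats. Use it as a loading control only if it matches scaffold alone, since a consistent shift would bias the scores.
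6. Choose one candidate near background and one near wild type. Retest both with a different capture method before cloning, because defect sizes can vary between formats.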